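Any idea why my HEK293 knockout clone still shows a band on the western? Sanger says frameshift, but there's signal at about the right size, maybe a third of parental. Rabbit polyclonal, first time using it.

My first suspect is the untested polyclonal recognising another protein of similar size, though a surviving functional allele is a close second.

1. The band is cross-reactive. Treat parental cells and the clone with siRNA against your target and blot after about 72 hours. If the parental band weakens but the clone's doesn't, it's background, and you need another antibody, ideally a knockout-validated monoclonal.

2. An intact allele or unedited cells remain. HEK293 is roughly triploid, so one wild-type or in-frame copy fits a third of the signal. Run your existing trace through ICE or TIDE against parental, and use amplicon sequencing if it's ambiguous. A fraction near a third suggests a remaining allele, which needs retargeting. A mixed population needs recloning.

3. The edited gene still makes protein. Skipping a small in-frame exon or starting at a downstream ATG can give a nearly full-size product. RT-PCR from the flanking exons will reveal skipping. For either, retarget an essential domain or delete it with two guides.

I'd reanalyse the trace today, since that's free, then do the knockdown. Check the immunogen too: if it lies entirely upstream of the cut, a downstream restart can't explain the band. If things stay unclear, use a functional assay or targeted mass spectrometry, and take two or three independent clones forward.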